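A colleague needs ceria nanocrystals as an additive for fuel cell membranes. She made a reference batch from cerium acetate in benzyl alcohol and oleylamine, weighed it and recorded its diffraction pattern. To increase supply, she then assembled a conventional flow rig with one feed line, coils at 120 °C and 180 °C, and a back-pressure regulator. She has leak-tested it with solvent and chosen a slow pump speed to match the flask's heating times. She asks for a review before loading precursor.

A solvent test cannot reveal the main weakness of this rig, which is that the reaction mixture clogs hot tubing when pumped alone. She should add a water feed and remove the regulator. Keeping the regulator will seem sensible with water at 180 °C, but boiling is the useful part. The likely explanation is that steam drives the organic droplets down the channel while crystals continue forming inside them.

I recommend the following procedure.

1. Make up about 0.05 M dried cerium acetate in seven volumes of benzyl alcohol to three of oleylamine.
2. Deliver this at 2 mL/min to a room-temperature tee, with water entering at 1.5 mL/min. A peristaltic pump is adequate.
3. Lead the stream through 1 mm bore fluoropolymer tubing, allowing 3 m at 120 °C, 3 m at 180 °C and 3 m to cool. The long flask holds are unnecessary.
4. Fasten the open end inside a vented bottle behind a shield in the hood. Collect the yellow particles beneath the emulsion and wash them with ethanol and cyclohexane.
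5. Time a tracer through the rig, because vapor makes volume divided by flow misleading. Change the coil length if yield calls for it.
6. Weigh powder from consecutive timed collections. Subtract the thermogravimetric loss, usually around a fifth, and compare with cerium concentration times precursor flow times 172 g/mol, which is 17.2 mg/min here.
7. Examine the product beside her reference by electron microscopy and diffraction peak width.

She should expect separate, uniform single crystals of familiar shape at about double the diameter, and must decide whether her membranes can accept that size. Pressure swings and fouling over long runs have not been characterized, so she should stay with the rig and stop if discharge slows.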